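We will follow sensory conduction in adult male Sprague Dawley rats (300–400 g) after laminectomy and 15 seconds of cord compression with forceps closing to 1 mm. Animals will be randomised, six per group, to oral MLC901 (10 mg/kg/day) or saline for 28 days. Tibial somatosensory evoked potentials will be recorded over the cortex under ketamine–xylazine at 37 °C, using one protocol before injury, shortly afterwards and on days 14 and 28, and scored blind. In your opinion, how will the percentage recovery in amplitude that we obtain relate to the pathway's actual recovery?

Tibial evoked potentials travel mainly through the dorsal columns, and their cortical amplitude reflects how many fibres conduct and how synchronously. Anaesthesia could also alter amplitude, but ketamine–xylazine preserves these responses comparatively well. To mimic recovery or a drug benefit, its effect would have to differ systematically between sessions or groups. Here each rat has its own anaesthetised baseline, and both groups share the protocol and temperature, so differences in depth should mainly add scatter.

Your percentage recovery should therefore track the return of sensory conduction well, as a functional index rather than a count of restored axons. Clearly greater recovery with MLC901 at days 14 and 28 would indicate better transmission through the pathway.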